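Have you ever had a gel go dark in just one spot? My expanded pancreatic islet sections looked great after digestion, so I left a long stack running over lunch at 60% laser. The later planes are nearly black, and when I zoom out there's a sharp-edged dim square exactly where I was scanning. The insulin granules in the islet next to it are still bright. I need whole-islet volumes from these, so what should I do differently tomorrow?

That sharp square is classic photobleaching. The laser excites dye above and below the focal plane throughout a confocal stack, so the later planes were fading before you reached them. Expanded gels are especially vulnerable because the dye is sparse and sits in water without antifade. That islet won't recover, but its bright neighbour shows the preparation is fine.

Tomorrow, set up on a spare islet, starting around 5 to 10% laser with the most sensitive detector available. Use a short dwell time, about 1 µs, with little or no averaging, and open the pinhole to 1.2 to 1.5 Airy units if you can spare some resolution. Avoid oversampling. For granules at fourfold expansion, pixels of 0.2 to 0.3 µm and steps of 0.7 to 1 µm, measured in the gel, are a reasonable start. Find your targets with a quick, low-power overview, and keep tile overlap near 10%, since those strips get exposed twice.

Before committing, image one shallow plane, run the full stack, then reimage that plane. Aim to lose no more than 10 to 20%. If it stays bright while deep planes are dim, the remaining loss is optical, so use a long working distance water objective, put the tissue side towards the coverslip, and raise the power modestly with depth. Stick the gel down with poly-L-lysine and keep the chamber humid and sealed so that it doesn't drift or shrink. Avoid ordinary antifade mountants, which shrink gels.

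If you still can't get through a whole islet, use a spinning disk or, better, a light sheet. Otherwise, shrinking the gel to about twofold in PBS gives you a brighter, much smaller volume at the cost of resolution. You could also capture the whole islet coarsely and reserve fine stacks for a few regions.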